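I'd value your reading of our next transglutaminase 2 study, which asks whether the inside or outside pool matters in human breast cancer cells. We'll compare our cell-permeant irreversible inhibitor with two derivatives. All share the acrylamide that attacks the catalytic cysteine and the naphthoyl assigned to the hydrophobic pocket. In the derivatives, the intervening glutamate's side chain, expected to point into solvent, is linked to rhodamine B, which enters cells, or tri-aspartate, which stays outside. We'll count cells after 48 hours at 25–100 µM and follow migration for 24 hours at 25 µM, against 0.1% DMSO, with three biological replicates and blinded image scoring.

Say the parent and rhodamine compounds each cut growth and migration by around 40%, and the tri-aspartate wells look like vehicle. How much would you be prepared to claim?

If I concluded that the inside pool matters and later proved wrong, what would DMSO and blinded scoring have missed? I'd first suspect that the tri-aspartate compound never inhibited TG2, since an inactive compound would also look like vehicle. But it retains both the warhead and the pocket-binding group, and its attachment should face solvent. The rhodamine derivative's matching effect suggests that this position tolerates bulk. Charge could still shift affinity, but an irreversible inhibitor keeps accumulating on its target. With 25–100 µM bathing the outside enzyme for a day or two, a severalfold loss of potency would hardly matter. It would probably take orders of magnitude, which seems unlikely with this design.

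Next I'd wonder whether both permeant compounds act on something else inside. Acrylamides can react with other thiols, and rhodamines can accumulate in mitochondria. Dye toxicity wouldn't explain the parent's equal effect, though, and simple acrylamides are mild electrophiles that depend heavily on binding for rapid reaction. A shared second target remains possible at these doses, so it limits my wording without becoming my preferred explanation.

I'd be prepared to claim that the results support intracellular TG2 as the pool contributing to growth and migration in these cells, with no detectable contribution from extracellular catalytic activity under these conditions. Reporting inhibition kinetics for all three compounds would document their retained potency, and TG2 depletion would firm up the target assignment. I wouldn't claim which intracellular function is responsible, since such inhibitors can also disable GTP binding, or that outside TG2 has no non-catalytic role.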